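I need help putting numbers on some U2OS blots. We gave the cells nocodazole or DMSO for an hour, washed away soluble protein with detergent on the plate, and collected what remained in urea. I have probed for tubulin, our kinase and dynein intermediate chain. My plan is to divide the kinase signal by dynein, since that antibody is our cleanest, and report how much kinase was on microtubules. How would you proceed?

Dividing by dynein could make an unchanged kinase look depleted. Your residue contains nuclei, and nocodazole can drive dynein onto the nuclear envelope, where it resists detergent. Dynactin, BICD2 and LIS1 tend to rise too, apparently for the same reason, so none is a safe substitute. Every band, including your kinase, reports gain on other retained structures minus loss from microtubules.

1. Rerun equal cell equivalents, and check total kinase in unextracted sister plates.
2. Confirm that tubulin and MAP4 or EML4 fall.
3. Calculate the nocodazole/DMSO ratio separately for the kinase and dynein across replicates. The dynein increase is documented by fractionation in only one human line, so measure its size in yours.
4. Stain both proteins in treated and control cells, with and without extraction. Examine the nuclear rim for anything that rises.

A kinase that drops and disappears from fibres is probably microtubule-associated, although the drop gives only its net loss. A rise suggests relocation. A steady band leaves binding open, because gains can cancel losses and weak binders wash off.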